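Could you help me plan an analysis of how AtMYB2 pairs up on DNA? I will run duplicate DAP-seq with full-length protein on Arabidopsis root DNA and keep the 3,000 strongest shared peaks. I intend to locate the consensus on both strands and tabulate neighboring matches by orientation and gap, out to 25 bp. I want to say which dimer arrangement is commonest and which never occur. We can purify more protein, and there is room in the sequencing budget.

Your table will work for wide spacings, including the everted (outward-facing) sites at 7–10 bp, where both halves resemble the monomer. It will miss the everted site at 0–1 bp, because one half there prefers entirely different bases. That can be the commonest dimer site, in about a tenth of top peaks, so spend the spare protein and sequencing on learning its motif.

1. Run high-throughput SELEX with full-length AtMYB2 and 101-bp random inserts. Build full-length matrices from enriched seeds and their single-mismatch neighbors, allowing several per arrangement. Above all, force neither half to match the monomer, or you will recreate the blind spot.

2. Scan your peaks and shuffled copies with each matrix, starting at p = 0.00001, and divide real hits by shuffled hits. Expect strong enrichment at the tight site where paired strings give none. Matrices also tolerate mismatches and are protein-specific, which may explain part of that contrast.

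3. Change the informative bases in the altered half of the matrix and rescan. Matches should fall severalfold. If they hardly move, the normal half may be responsible for the enrichment.

4. Score bound and unbound 200-bp genomic windows by their best match. Compare the area under the precision–recall curve for monomers alone and with each dimer added. A gain supports the altered motif, although accuracy will stay low. Wide dimers may add little despite binding strongly.

5. Should you borrow a matrix from another MYB, simulate selection using only AtMYB2's own looser motif. If the simulation reproduces the enrichment, overlap between the motifs is enough to explain it.

6. Confirm dimer binding by gel shift over a range of protein concentrations, comparing an intact probe, one with the altered half mutated, and one with a single site.

Report wide arrangements from your counts and tight ones from the matrices. Until the matrices are ready, list empty tight spacings as unresolved and hold off naming the commonest arrangement.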